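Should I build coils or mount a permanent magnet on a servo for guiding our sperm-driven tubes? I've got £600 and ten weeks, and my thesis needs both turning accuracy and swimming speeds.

I'd build two orthogonal coil pairs. They give a nearly uniform field that turns the tubes without pulling them, and let you change direction or switch off at a precisely known time. A single magnet adds a gradient that can bias swimming speed, while servo backlash and travel time get mixed into your turning data.

Aim for about 5 mT with roughly Helmholtz spacing. Before winding, measure the clearance around your objective and test what field turns your tubes, since size and field determine the heating. As a starting point, 200 turns per coil at 50 mm radius gives about 3.6 mT per amp, and 0.8 mm wire suits the 1.4 A you would need. The outer pair will need more turns or current.

I'd budget roughly:

- £120 for wire and printed formers, preferably PETG because PLA softens when warm.
- £130 for two bipolar drivers with current regulation.
- £90 for a power supply.
- £60 for a microcontroller, Hall sensor and temperature probe.
- £200 for mounting, spares and contingency.

Allow three weeks to build, one to calibrate and four for experiments, leaving two spare. Calibrate field strength and angle at the sample, and check the liquid temperature over a full-length run, because warming changes sperm speed.

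Measure speed on straight segments, then command 45° and 90° turns and record heading error and settling time. Include field-off recordings of the same swimmers, plus empty tubes to reveal drift. Report field-on and field-off speeds separately, because even a uniform 5 mT field can make capped sperm substantially faster, probably by restraining the head's side-to-side swing and so reshaping the beat. Your tubes may differ, so check whether speed rises and falls as you switch the field on and off.

The servo is the better choice if coils won't fit, you have no electronics help, or your tubes need much more than 10 mT. In that case, mount two magnets on a rotating yoke, on either side of the dish with opposite poles facing, which largely cancels the gradient at the centre. Make the yoke removable for field-off recordings. Switch to that design if the coils aren't working by the end of week four.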